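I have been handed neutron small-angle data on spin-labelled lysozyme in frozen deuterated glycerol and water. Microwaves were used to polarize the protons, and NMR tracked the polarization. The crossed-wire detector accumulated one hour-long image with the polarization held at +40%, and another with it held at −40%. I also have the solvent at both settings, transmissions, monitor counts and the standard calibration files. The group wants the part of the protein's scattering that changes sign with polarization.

Before I start, I should ask whether the detector could supply a difference of its own. That can happen when a short polarization cycle is sliced into time frames and summed over many repeats. A multiwire detector may then add a ripple of several parts in 10,000 in step with the frames, which spreads from leaked beam along the wires into low Q. Removing the cycle mean leaves it in, so one also subtracts the varying part of an identically cycled blank and avoids normalizing by a beam spot.

Here, however, each state is a single image taken at steady polarization. There is no frame sequence for a ripple to follow, so the ordinary reduction is right.

1. I will inspect the images and mask the beamstop, its edges and any bad pixels.

2. I will scale each image to its monitor count and subtract the blocked-beam background.

3. I will divide by the transmission measured in that state, since transmission really does depend on proton polarization.

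4. I will subtract the similarly treated empty cell, correct for pixel efficiency and thickness, and convert to absolute units.

5. I will average radially, using the same Q bins throughout and carrying the counting errors along.

6. I will subtract the solvent at the matching polarization, weighted by its volume fraction. Incoherent scattering also changes with polarization, so I will allow a flat remainder for the protein's own protons.

7. I will take the difference between the states. The intensity has the form I(Q,P) = a(Q) + b(Q)P + c(Q)P², so equal and opposite polarizations cancel the first and last terms. That leaves b(Q) = [I(Q,+0.40) − I(Q,−0.40)]/0.80.

I will send the group b(Q), with its counting errors and the scale uncertainty from the NMR calibration.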